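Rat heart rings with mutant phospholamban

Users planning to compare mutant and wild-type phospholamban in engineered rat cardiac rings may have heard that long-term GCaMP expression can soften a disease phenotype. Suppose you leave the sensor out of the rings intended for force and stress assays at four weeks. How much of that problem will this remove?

A labelled ring's readings reflect its genotype plus any effect of weeks with the sensor. GCaMP6f partly rescues human PLN p.Arg14del tissues of one background, so rat rings need checking.

1. Grow both genotypes without sensor, because this removes its whole contribution, however large.
2. Add sensor and dose-matched empty-virus rings under identical conditions, because comparing their mutant-to-control force ratios shows how much the sensor would hide in rat tissue.
3. Report force and stress from the rings in step 1, since they carry neither the reporter nor its vector.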